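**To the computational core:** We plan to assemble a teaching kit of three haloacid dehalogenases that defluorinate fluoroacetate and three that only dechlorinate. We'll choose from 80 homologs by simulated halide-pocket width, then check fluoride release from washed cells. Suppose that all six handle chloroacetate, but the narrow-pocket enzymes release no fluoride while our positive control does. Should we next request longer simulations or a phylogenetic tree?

**Reply:** Both follow-ups would again ask a single summary to predict a trait with dispersed causes. Measuring one region more precisely cannot recover information held elsewhere, and overall relatedness can obscure the few differences that matter.

For these proteins, defluorination depends partly on residues away from the active site, especially the C-terminal stretch. Pocket width doesn't sort the two types even in long simulations, and they don't occupy separate branches. You might buy another disappointing set and wrongly decide that your collection lacks defluorinators.

Instead, send us complete sequences for the candidates and every assayed homolog you can find, including your six. We would train a random forest on the full alignment and check it on withheld clusters. If it performs well, try several diverse candidates above 0.8 for the kit's positives. Few such predictions have been tested, so confirm them with purified protein and ion chromatography before class.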